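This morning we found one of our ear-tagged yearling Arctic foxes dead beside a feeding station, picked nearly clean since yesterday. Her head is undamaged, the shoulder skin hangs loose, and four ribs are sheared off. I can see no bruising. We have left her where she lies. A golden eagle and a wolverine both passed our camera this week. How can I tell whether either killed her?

Open her mouth before moving her. The fatal wounds may have been eaten, but feathers from biting back can remain. Photograph any, collect them cleanly and have them identified. Eagle feathers there make eagle predation probable if nothing implicates another killer, although finding none excludes nothing.

Swab wound edges for DNA, then inspect beneath the nape and shoulder skin. Talon punctures with hemorrhage indicate an eagle kill despite the intact skull. Feeding eagles can shear ribs, so those alone leave the cause undetermined. The feather clue rests on few cases, so check tracks and footage too.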